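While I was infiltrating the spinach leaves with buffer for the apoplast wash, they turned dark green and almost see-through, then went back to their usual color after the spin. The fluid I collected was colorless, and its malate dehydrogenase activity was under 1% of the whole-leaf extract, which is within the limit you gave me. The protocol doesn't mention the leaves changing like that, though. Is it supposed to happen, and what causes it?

Yes, that's supposed to happen, and it's the sign of a good infiltration. A leaf is normally full of air spaces, and light scatters at each boundary between air and wet cell wall, making the tissue look paler and opaque. Buffer has a refractive index much closer to that of the cells, so once it replaces the air, light scatters less and the leaf looks dark and glassy. Spinning removes the buffer and lets air back in, restoring the color.

Your colorless fluid and malate dehydrogenase activity under 1% both indicate very little cell damage, so carry on with the same settings.

You can use the color change as a check next time. Pale patches after infiltration mean that another vacuum cycle is needed, while dark patches after the spin mean that fluid remains. For those, spin a few minutes longer rather than faster, since extra force can rupture cells.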